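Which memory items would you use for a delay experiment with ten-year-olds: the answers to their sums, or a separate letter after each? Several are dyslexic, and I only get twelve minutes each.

I'd use the answers to their sums. Letters add time and a second task, and can be particularly hard for dyslexic children to name and remember.

1. Spend two minutes practising easy sums with single-digit answers, shown and spoken, since dyslexia can also slow number fact retrieval.
2. Give two lists per delay at lengths two, three and four, in mixed order, with no repeated answers within a list. Check in a pilot that these fit into nine minutes.
3. Take spoken recall and score the proportion in the correct position, accepting whatever answer the child originally gave.

Separate items are better if you create the delay by lengthening the sums, because answers to multi-step sums tend to be recalled worse regardless of delay, possibly through confusion with running totals. In that case, follow each sum with a familiar picture, named aloud. If that takes too long, keep the answers, but compare delays only between those matched on position and their own sum's length.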